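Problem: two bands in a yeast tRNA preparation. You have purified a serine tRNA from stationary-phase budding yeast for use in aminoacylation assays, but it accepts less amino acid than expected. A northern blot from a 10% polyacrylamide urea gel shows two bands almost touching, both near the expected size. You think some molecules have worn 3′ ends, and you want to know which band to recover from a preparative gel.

Test the 3′ end of each species before cutting anything out.

1. Deacylate an aliquot with mild alkali. A band caused by charging should disappear.
2. Incubate half with CCA-adding enzyme, CTP and ATP, and the other half without enzyme. Run them side by side under your original conditions.
3. Look for the band that loses signal to its neighbor after repair. That is the trimmed species, whether it moves up or down.
4. Confirm by ligating an adapter with a splint requiring the complete tail. Only intact tRNA should shift. Check that 3′ end sequencing agrees, and exclude precursors with leader and trailer probes.

Simply taking the upper band as full length could leave you with the inactive material. On 8% polyacrylamide with 7 M urea, CCA-less threonine tRNA from starved Trypanosoma brucei runs above its intact counterpart, although it is three nucleotides shorter. Folding that survives urea may be responsible, but this is unproven. Your tRNA and gel could give either order, and a size ladder cannot tell you which.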